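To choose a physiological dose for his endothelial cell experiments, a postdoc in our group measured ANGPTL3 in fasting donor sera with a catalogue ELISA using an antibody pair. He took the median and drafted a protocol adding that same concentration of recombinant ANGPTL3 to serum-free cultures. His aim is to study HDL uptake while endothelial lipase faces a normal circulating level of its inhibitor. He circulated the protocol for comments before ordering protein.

Matching the dose to a serum ELISA value is customary, but here it probably supplies more than twice the intended inhibitor. The kit counts every form carrying both epitopes, and most serum ANGPTL3 appears to be monomer that cannot inhibit the lipase. His recombinant protein will be mostly active trimer.

He should match trimer to trimer. That means retesting the sera with one N-terminal monoclonal as both capture and detection reagent, so that single-epitope monomers stay silent. Mass photometry should establish the trimer content of both calibrator and dosing stock.

Before trusting the numbers, he should size-fractionate serum with and without spikes. Wild type should increase the early trimer peak, whereas trimerisation-defective L124A should increase the later total peak and leave the trimer reading almost unchanged. He should also exclude or correct for ANGPTL3/8 signal.

The median trimer value in ng/mL, divided by 190, gives his central dose in nM. He should bracket it with higher and lower doses, because the serum evidence is limited and equal concentrations do not guarantee equal inhibition in culture and in vivo.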